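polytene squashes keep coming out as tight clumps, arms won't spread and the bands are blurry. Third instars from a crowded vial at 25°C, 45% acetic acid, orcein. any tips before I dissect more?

The crowded vial is my first suspect, because underfed larvae have small glands and thin chromosomes that spread badly. Assuming these are Drosophila, let about five to ten females lay for a day on fresh, well-yeasted food, rear at 18°C, and pick fat, wandering third instars that are still moving. Your 45% acetic acid is fine.

The next likeliest cause is pressing before the nuclei have burst. Put one or two glands in about 15 to 20 µl under a siliconised coverslip. Hold one corner lightly and tap with a pencil eraser or blunt needle, spiralling out from the centre, so that liquid moves back and forth and pulls the arms apart. Check under the microscope and tap again if needed. Only once the arms are open should you cover with filter paper and press hard with your thumb, straight down. Sliding at that stage rolls and smears the chromosomes.

Fixation and drying come third. Dissect quickly in saline, remove the fat body, fix for about two to five minutes, and stain for about five in freshly filtered 2% orcein. Keep the glands wet throughout. Lacto-aceto-orcein helps because it dries slowly and keeps the tissue soft. Any scrap of cuticle or lint will prop up the coverslip, so clean the glass well.

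To tell these apart today, squash a few of your biggest larvae in 45% acetic acid without stain and look under phase contrast. Small nuclei with thin chromosomes point to rearing. Large, intact nuclei need more tapping, while broken arms mean too much force. Good spreads here implicate the staining step, and open arms that look shiny or blurry need more pressure and blotting.

If well-fed larvae still give clumps, make fresh acid and try about 30 seconds in 1 N HCl before staining, which helps loosen the cytoplasm. Seal good slides with nail varnish and keep them in the fridge, as the bands often sharpen overnight.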